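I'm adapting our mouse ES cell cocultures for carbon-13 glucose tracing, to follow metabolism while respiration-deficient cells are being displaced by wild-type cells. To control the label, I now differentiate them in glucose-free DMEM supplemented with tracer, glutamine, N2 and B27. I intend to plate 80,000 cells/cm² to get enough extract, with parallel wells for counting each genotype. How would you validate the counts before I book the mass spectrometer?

Your DMEM base contains no proline, unlike ordinary N2B27. Defective cells are eliminated when proline from the medium suppresses the ATF4 response on which they depend, so your recipe could switch off the process you want to trace. Heavy plating can protect them too, probably because the culture consumes its proline.

Bring L-proline to about 0.2 mM and renew a constant volume each day. Stop there, since a further 0.5 mM causes apoptosis without any competition. Drop to roughly 20,000 total cells/cm² and pool wells for extraction.

The density effect is less certain than the proline requirement, and labs report differing outcomes, so check 10,000 and 40,000 cells/cm² as well, with standard N2B27 alongside. Include monocultures at each total density.

On days three and four, divide the defective line's count by its input, then calculate 1 − (coculture value / monoculture value). Select the largest result compatible with healthy monocultures. Before booking, confirm that omitting proline between days one and three restores ATF4 and survival in the cocultured defective cells.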